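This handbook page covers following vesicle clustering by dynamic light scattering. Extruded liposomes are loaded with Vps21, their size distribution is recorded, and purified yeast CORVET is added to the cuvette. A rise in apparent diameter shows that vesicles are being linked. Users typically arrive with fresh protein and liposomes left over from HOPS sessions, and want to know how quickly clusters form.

Leftover HOPS liposomes usually carry only 1–2 mol% PI3P, whereas CORVET needs about 10 to tether efficiently. A flat trace could therefore hide active protein.

1. Prepare new vesicles with 10 mol% long-chain PI3P and 37.6 mol% dilinoleoyl PC. Cutting only PC preserves the other proportions.
2. Retain, in mol%, 18 dilinoleoyl PE, 18 soy PI, 8 ergosterol, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 1 diacylglycerol and 1 fluorescent PE whose dye the laser does not excite. Simple PC/PE and palmitoyl-oleoyl backgrounds fail despite abundant PI3P.
3. Extrude to 100 nm, load one GTP-bound Vps21 per 1,000 lipids, and start with 0.17 mM lipid and 100 nM CORVET. Changing these may shift the lipid requirement.
4. Record buffer-only and Rab-free traces, because nonspecific aggregation also increases diameter.
5. Check the lipids first if clustering is weak. Success with HOPS and Ypt7 does not show that they suit CORVET.
6. When possible, titrate PI3P against PC to at least 10 mol%, since this working level comes from limited pelleting evidence.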